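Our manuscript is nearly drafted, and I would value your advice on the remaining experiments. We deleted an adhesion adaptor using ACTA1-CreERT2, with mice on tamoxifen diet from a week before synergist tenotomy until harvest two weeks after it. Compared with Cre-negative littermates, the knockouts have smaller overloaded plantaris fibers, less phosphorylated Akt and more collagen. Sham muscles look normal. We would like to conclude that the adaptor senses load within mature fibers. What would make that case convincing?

You need a cohort that is overloaded without tamoxifen. Your driver is reliably confined to fibers only while satellite cells rest. After tenotomy, their differentiating offspring express ACTA1 and may have lost the adaptor as well. Defective fusion alone can produce all three of your findings.

1. Give five daily doses ending 14 days before tenotomy, then keep the mice drug-free.
2. Document the knockout in unoperated plantaris.
3. Let incoming nuclei restore expression, and quantify it within fibers by in situ hybridization.
4. Repeat your fiber area, Akt and collagen measurements.
5. Assay recombination in sorted myogenic cells, including those differentiating, between days 3 and 7 under both regimens. This check matters because the evidence is limited and other groups' experience is mixed. Tamoxifen-dependent recombination in the pretreated cohort calls for a longer washout.

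A defect that persists supports your claim. If it vanishes, either progenitors caused it or new nuclei rescued the fibers, and a Pax7-CreERT2 comparison will help you decide. Describe your current cohort as potentially deleted in both fibers and differentiating progenitors.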